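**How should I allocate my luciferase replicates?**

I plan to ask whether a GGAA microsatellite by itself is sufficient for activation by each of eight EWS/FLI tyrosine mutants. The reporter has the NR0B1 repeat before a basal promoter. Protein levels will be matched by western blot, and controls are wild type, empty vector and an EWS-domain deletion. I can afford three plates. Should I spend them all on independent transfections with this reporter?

**Best answer**

Most people would worry that poor expression will mimic a defect, but your matched protein levels cover that.

You are also taking an element out of its surroundings, which can remove support that a weakened protein needs. An EWS mutant can nearly fail on the lone repeat and equal wild type on the native promoter, perhaps because adjacent factors assist it. That misleads anyone asking about overall activity. Your question, though, is whether the repeat suffices, and needing outside help simply means that the answer is no.

So yes, run three independent transfections on separate days, with every mutant and control on each plate. Calculate fold induction over empty vector, set background from the variation in the deletion control, and report for each mutant whether the repeat alone supports activation.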